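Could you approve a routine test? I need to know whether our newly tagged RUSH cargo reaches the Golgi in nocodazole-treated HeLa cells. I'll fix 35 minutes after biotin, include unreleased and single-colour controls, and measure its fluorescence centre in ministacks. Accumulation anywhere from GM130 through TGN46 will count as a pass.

Many would ask about bleed-through from the markers, but your single-colour controls will reveal that.

What caught my eye was using one coordinate for cargo that may occupy several places. Trailing molecules offset leading ones, so at 35 minutes, cis and trans-Golgi network pools can masquerade as a single trans-Golgi pool. Experience varies between labs, and you would need to check for this before making any claim about the exit route.

To mislead you, though, that shift must cross a boundary that matters to your decision. An average of positions between GM130 and TGN46 always lies between them, and you accept that whole interval. The mixture may well be present, but it cannot turn a pass into a failure. Go ahead at 35 minutes and score accumulation against your unreleased cells.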